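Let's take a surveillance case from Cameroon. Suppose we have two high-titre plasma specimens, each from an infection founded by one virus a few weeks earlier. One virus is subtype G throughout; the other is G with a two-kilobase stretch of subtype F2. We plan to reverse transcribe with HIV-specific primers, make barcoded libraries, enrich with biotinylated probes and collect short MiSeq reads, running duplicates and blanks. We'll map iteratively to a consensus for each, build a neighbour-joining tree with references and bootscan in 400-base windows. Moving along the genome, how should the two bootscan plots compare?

We expect the first plot to favour subtype G along its whole length. The second should favour G, switch to F2 for about two kilobases, and then return to G, with the curves crossing near the two breakpoints. Because each window spans 400 bases, the transitions will be blurred over a few hundred bases, but the F2 segment is five windows long and should form a clear plateau. Either plot may dip briefly in conserved regions where there are few informative sites.

What could undo this reading is a specimen containing both a G and an F2 virus. If each dominated the short reads in different regions, we could assemble a mosaic that no actual genome carried. That requires two distinct strains in substantial amounts, however, and each of these infections began with one virus only weeks ago. Its descendants will differ by a small fraction of a percent, far below the roughly ten percent or more separating subtypes. Laboratory contamination would have to compete with abundant genuine template, recur in the duplicates and spare the blanks. We therefore have no credible source for a second strain.

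The straightforward reading holds. Although both genomes may fall in or near the G cluster on the whole-genome tree, we will see uninterrupted G ancestry in one bootscan and a real G–F2–G recombinant pattern in the other.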